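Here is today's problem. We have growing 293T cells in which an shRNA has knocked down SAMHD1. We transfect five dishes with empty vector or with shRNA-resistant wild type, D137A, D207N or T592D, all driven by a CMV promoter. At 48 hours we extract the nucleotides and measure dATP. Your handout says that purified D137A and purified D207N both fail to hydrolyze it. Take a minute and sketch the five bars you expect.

Many of you have drawn D137A level with the vector. Before you commit, ask what each mutation breaks. D207N damages the catalytic site, so its bar stays high, and that is our null control. D137A damages an allosteric site. Flood a cell with that protein and it can still remove dATP, so draw it somewhere between vector and wild type. Put the phosphomimetic T592D down near wild type.

Why would the cell differ from the tube? Protein abundance, GTP or leftover normal subunits might help, but those are guesses. You could probe the first by lowering expression and the last by using knockout cells.

Now score the bars. Take vector minus mutant, and divide by vector minus wild type. A null scores zero, and full depletion scores one. Use matched protein levels, get your error bars from separate transfections, and compare each mutant with both ends of that scale.

Keep the middle bar in pencil. Labs disagree about this behavior, so run a pilot and check the order with a second dNTP assay.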